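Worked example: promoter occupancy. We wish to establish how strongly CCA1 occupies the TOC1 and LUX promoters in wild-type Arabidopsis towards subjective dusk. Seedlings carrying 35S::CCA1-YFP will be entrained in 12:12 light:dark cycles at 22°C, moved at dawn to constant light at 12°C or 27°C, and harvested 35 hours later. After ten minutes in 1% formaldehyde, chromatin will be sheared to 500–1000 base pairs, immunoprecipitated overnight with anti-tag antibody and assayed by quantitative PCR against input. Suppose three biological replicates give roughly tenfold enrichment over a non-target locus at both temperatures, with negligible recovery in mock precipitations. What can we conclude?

The signal begins with CCA1-YFP transcribed from the 35S promoter, which is active throughout the day. Native CCA1 peaks around dawn and falls to low levels by dusk, when its repression of TOC1 and LUX is relieved. Harvesting 35 hours after dawn corresponds to about hour 11 of the second subjective day. The transgene therefore supplies abundant protein just when wild-type plants have little. Constitutive CCA1 also disrupts the clock in constant light, so these seedlings have no normal subjective dusk.

Temperature could shift the wild-type phase or raise the trough somewhat, particularly at 12°C. For the two genotypes to be comparable, however, native CCA1 would have to remain near overexpression levels many hours after its peak at both temperatures, which is unlikely. The mismatch could account for most of the signal.

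Formaldehyde then fixes the tagged protein where it sits, and the antibody recovers it while leaving DNA bound only by native CCA1 behind. Losses during shearing and precipitation affect yield, but nonspecific recovery is an unlikely explanation for tenfold enrichment given the clean mock and the non-target comparison. Those controls show that the tagged protein really is near these sites, within the resolution of 500–1000 base pair fragments. They cannot show that native protein would be there. Similar enrichment at both temperatures may simply mean that excess protein nearly fills the sites in both cases.

The result shows that constitutively expressed CCA1-YFP can associate with the TOC1 and LUX promoters at 12°C and 27°C. It establishes neither wild-type dusk occupancy, which is probably much lower, nor its independence of temperature. That requires an anti-CCA1 antibody in wild-type plants, or a native-promoter fusion that restores normal rhythms to a cca1 mutant, sampled across the cycle at each temperature with subjective dawn as a positive reference.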